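In animals with nucleated red cells, a gene that looks enriched in regenerating tissue can belong to the blood inside it. In the adult newt Cynops pyrrhogaster, circulating erythrocytes contain transcripts for matrix metalloproteases and growth factors, as well as TGFβ1 and BMP2 protein. Erythrocyte clumps accumulate in the vessels of the blastema, the growing tip of an amputated limb. Newtic1, a gene enriched in bulk blastema RNA relative to intact limb, encodes a protein that marks these red cells rather than resident cells. Accumulating erythrocytes are a possible reason for that enrichment, although red cells may also switch the gene on near the wound. Either way, a bulk comparison alone cannot justify crediting mesenchyme, epidermis or other resident cells.

1. Put erythrocytes on your list of candidate sources. They are easy to overlook if you are used to mammals, whose mature red cells lack nuclei. A workable start is to assay your target in whole blood. A positive result makes blood a candidate, but a negative one does not clear it, because circulating cells can differ from those at the wound.

2. If blood is positive, assay purified erythrocytes, since leukocytes are also candidates. For adult newts, washing cells on a 15 µm mesh and spinning the retained cells through 30% Ficoll PM400 at 100 g for 20 minutes gives a pellet of about 99% erythrocytes.

3. Localize the target in sections from the stage you sampled, since the clumps build up over weeks. Antibody staining is a workable way. Nucleated red cells take up nuclear stains, so a positive cell with a nucleus is not necessarily resident. Identify erythrocytes and vessel walls explicitly, and see whether the signal lies inside vessels.

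4. Results differ between labs, so check the erythrocyte contribution in your own system. Because secreted protein can move away from its source, try in situ hybridization on regenerating tissue, comparing the target transcript in globin-positive red cells with that in the surrounding cells. Signal concentrated in red cells implicates them as a source.

The link between erythrocytes and bulk enrichment is known for Newtic1 in adult newt forelimbs. It isn't established for the growth factors or metalloproteases, or in other organs or species. Larval blastemas lack Newtic1-positive red cells but still contain blood. Bulk comparisons remain fine for claims about whole tissue. By default, wherever red cells are nucleated, report enrichment as a whole-tissue result and name erythrocytes as a possible source until you have localized the signal.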